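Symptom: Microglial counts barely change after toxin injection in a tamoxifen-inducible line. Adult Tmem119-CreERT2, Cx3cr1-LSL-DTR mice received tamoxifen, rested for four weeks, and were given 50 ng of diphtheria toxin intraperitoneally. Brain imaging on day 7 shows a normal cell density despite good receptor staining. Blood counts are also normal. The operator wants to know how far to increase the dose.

Likely cause: The dose is too low for microglia, but it may already be killing cells elsewhere. Lung interstitial macrophages keep expressing Tmem119 and Cx3cr1 in adulthood, so tamoxifen may switch on their receptor too. In the constitutive cross, they respond to around a tenth of the microglial dose and are back within a week. The inducible line needs its own check.

Action: Before escalating, survey both genes across organs and add every plausible site to the harvest, always including lung. Compare 0, 50, about 150 and 500 ng per mouse, with receptor-negative littermates given tamoxifen and toxin. Take brain and peripheral organs at 24 hours, 72 hours, one week and your intended assay time.

In lung, set aside CD11c-high alveolar macrophages, whose numbers can conceal the loss. Then obtain absolute counts of cells positive for CD11b, F4/80 and CD64. Go higher only if microglial loss remains inadequate.

If lung loss is unavoidable: Retain a low-dose arm with verified lung depletion and unaffected microglia. Any phenotype it shares is unlikely to arise from microglial loss alone.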